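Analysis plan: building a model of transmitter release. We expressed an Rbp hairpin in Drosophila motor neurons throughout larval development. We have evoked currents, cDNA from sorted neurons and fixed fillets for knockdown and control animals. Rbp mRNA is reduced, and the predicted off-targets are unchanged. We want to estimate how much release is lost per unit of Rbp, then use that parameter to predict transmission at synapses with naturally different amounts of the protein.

Before fitting, we will measure unc-13, cac and Rim by qPCR against stable references. Rbp RNAi can roughly halve unc-13 mRNA and deplete its protein almost as much as direct targeting does. Our existing checks would miss this, so the model would credit Rbp with its partners' effects.

A partner counts as preserved only if its confidence interval excludes a meaningful decrease. We will check decreases by staining active zones. If any partner falls, the slope describes a combined perturbation, and an Rbp-specific parameter must await experiments that restore or spare that partner.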